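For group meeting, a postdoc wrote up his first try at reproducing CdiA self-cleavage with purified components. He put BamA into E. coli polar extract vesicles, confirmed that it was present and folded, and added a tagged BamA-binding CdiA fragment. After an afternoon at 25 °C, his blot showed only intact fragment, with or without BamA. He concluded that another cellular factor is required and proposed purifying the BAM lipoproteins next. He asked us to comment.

The blot cannot support that conclusion, because polar extract is expected to give this outcome even when both proteins are sound. Its suitability for BamA-catalysed folding is misleading here. CdiA apparently needs BamA as an attachment point and performs its own insertion, with its own lipid requirements. Extract is also less native than it sounds, as it has no lipopolysaccharide.

Before purifying anything else, he should repeat the reconstitution in DMPC at about 600 lipids per BamA. The useful range is saturated phosphatidylcholine with 10 to 14 carbons per chain, and the top of that range is best. He should mix 2.5 µM BamA with 1 µM CdiA fresh from urea, hold it at 25 °C for four hours, and quantify cleaved/(cleaved + uncleaved).

Matched empty vesicles will answer any worry that thin membranes bypass the receptor. He can expect about one molecule in ten to be cut there, against about seven in ten with BamA. The lipid preference is known for only one fragment, so if cleavage stays poor he should check insertion by pelleting and carbonate washing.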